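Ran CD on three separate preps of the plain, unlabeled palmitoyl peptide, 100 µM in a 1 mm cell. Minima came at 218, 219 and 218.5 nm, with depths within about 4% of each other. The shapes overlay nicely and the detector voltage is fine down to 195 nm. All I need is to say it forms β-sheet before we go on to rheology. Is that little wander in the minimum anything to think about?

No, that wander is nothing to worry about. The β-sheet band is broad and nearly flat at the bottom, so ordinary noise easily moves the apparent minimum by a nanometer. A 4% spread in depth is also about what weighing and pipetting would give you. Three independent preps with overlaying shapes and good detector voltage make a solid result.

You can write that "CD spectra showed a minimum at 218 to 219 nm, characteristic of β-sheet structure, in three independent preparations." Show the buffer-subtracted average as mean residue ellipticity, and give the concentration, path length, solvent and temperature. There's no need to fit secondary structure percentages, since those methods are built on proteins and are unreliable for peptide amphiphile fibers.

Go ahead with the rheology. Keep the pH and any heating or aging steps the same as for the CD samples where you can, so that the two measurements are easy to relate.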